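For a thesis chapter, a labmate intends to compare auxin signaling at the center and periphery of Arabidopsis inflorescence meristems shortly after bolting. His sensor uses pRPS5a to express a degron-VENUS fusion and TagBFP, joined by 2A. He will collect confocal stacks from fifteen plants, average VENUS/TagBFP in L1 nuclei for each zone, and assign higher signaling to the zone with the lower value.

This plan lacks a baseline. With this very promoter and fluorophore pair, a reporter carrying no degron gives a lower ratio at the meristem center. The cause is unknown, and his fusion may or may not share the effect. More plants would not resolve that.

He should grow a matched degron-free line, with the same linker and both proteins nuclear, and check its expression in the generation he images. An auxin-insensitive degron would be a closer match, but should not be his only control, since silencing in the meristem has been reported for one hormone-insensitive construct.

Both lines need identical imaging and analysis. He should align L1 ratio maps on their centers, divide each by its own mean, and inspect them together. Auxin treatment should lower the sensor's unscaled ratio and leave the control's unchanged.

He can interpret regions with a flat control directly. If the center reads weaker in signaling, that stands, because the bias works against it. If it reads stronger where the control dips, he needs independent support before saying so.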